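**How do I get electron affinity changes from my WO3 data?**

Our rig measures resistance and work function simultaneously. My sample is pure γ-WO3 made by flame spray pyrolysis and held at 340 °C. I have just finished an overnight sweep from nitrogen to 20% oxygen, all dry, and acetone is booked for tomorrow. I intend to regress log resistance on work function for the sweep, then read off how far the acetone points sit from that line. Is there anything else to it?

**Best answer**

Hold off on that regression, because you may have no line to measure from. With flame-made, undoped γ-WO3, the resistance versus work function curve can reverse direction during a perfectly dry oxygen sweep. One suggestion is that oxygen sticks as molecules and changes the surface dipole without a corresponding effect on resistance. Support for this is slim, so let your own film decide.

1. Run SnO2 on the rig. Its classical band-bending response lets you separate instrument trouble from sample behavior.

2. Graph last night's R and φ individually against oxygen content, and add a descending sweep. Keep the reference only if both increase reversibly and ln R against φ is straight. If not, publish the points with no fit. Trimming to a nice-looking stretch can produce acetone offsets of either sign. Repeat this whenever you change phase or doping.

3. Tomorrow, keep oxygen fixed by using dry air throughout, and cover sub-ppm levels to tens of ppm, say 0.3 to 45 ppm.

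4. Give those points their own fit, ln(R/R_air) = Δφ/(mkT), where Δφ = φ − φ_air. They can be log-linear even when the oxygen sweep is unusable, and their slope is then your best evidence about transduction. At your temperature kT is about 53 meV, making a tenfold resistance change worth roughly 122 × m meV.

5. Interpret m. Something close to one fits transport governed by depletion layers, although a dipole term proportional to the response would be invisible in a straight line. Something much smaller suggests that more than band bending is involved. Compare the shifts with your probe noise and get spectroscopy before crediting affinity or subsurface states.

6. Use Δχ = Δφ − m_ref·kT·ln(R/R_air) for a single answer only if m_ref has been independently validated and the bulk is unchanged. Otherwise, tabulate it across plausible slopes. Each error of 0.1 in m_ref shifts the answer by about 12 meV per resistance decade, so simply defaulting to one can manufacture an effect.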